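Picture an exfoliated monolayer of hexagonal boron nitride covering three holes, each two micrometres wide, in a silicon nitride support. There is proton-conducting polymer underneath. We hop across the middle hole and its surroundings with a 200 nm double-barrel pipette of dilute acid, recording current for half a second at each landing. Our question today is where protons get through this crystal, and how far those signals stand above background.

You will want to draw a circle round the hole and call everything outside it zero. But think of a ruck in a carpet, with a tunnel beneath it. When a wrinkle's tunnel opens into a hole, protons can cross the monolayer above solid support and still reach the polymer. Call that background and your blank is too high. Call it a leak and you throw away part of your answer.

Begin by verifying the local thickness, because a monolayer conducts readily, while by four layers you should expect nothing detectable. Next, map height and adhesion by atomic force microscopy with the polymer already applied, as that process wrinkles the sheet. You want ridges a few nanometres high and tens wide. Cover all three holes, since an outer one may feed a wrinkle in your scan.

Now choose your blank, on flat supported crystal away from every ridge and rim. It should sit at instrument noise, of order ten femtoamps. Average the last 100 ms of each landing, and use the barrel-to-barrel current to confirm that bright and dark pixels were wetted alike.

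Here is the step that matters most. Lay the current over the morphology and trace each bright line. It will look about a meniscus wide. Does it follow a wrinkle to a hole? That supports real transport. If it has no connection, investigate leaks or damage.

Finally, histogram log current for five classes: flat support, supported wrinkles, and, over holes, wrinkles, rims and featureless crystal. Strain appears to ease crossing, so bright wrinkles and rims need not be defective. Check too that bare polymer conducts far better and thick boron nitride stays silent.

These supported lines have rarely been observed. We infer that water fills the tunnel, and we don't know how far it can carry protons, so test each sample.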